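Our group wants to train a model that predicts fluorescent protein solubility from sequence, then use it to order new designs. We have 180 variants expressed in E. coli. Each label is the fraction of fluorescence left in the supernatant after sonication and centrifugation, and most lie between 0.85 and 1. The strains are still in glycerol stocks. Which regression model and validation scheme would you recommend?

Check the labels before choosing a model. Sonication can put bright aggregates into the supernatant, so your high scores may mix soluble and aggregating variants. A model would inherit that error, and cross-validation would not expose it.

Practitioners find that mild detergent extraction tracks solubility better, but results differ across labs and the bias has no established size. Regrow a diverse subset in replicate under identical conditions, with mEGFP and empty vector, and split each culture. Sonicate one half. Rock the other in B-PER, 4 mL per gram of cells, for 15 minutes at room temperature without sonication. Spin above 20,000 × g for 10 minutes and resuspend pellets to the supernatant volume. Compute S/(S + P) from linear, background-corrected supernatant and pellet fluorescence.

If mEGFP extracts fully both ways while some variants drop with detergent, relabel the whole library by detergent extraction. Then start with ridge regression, hold out related sequences together, and judge errors against replicate variation. The predictions will describe extraction, so test new designs separately for monomeric behavior.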